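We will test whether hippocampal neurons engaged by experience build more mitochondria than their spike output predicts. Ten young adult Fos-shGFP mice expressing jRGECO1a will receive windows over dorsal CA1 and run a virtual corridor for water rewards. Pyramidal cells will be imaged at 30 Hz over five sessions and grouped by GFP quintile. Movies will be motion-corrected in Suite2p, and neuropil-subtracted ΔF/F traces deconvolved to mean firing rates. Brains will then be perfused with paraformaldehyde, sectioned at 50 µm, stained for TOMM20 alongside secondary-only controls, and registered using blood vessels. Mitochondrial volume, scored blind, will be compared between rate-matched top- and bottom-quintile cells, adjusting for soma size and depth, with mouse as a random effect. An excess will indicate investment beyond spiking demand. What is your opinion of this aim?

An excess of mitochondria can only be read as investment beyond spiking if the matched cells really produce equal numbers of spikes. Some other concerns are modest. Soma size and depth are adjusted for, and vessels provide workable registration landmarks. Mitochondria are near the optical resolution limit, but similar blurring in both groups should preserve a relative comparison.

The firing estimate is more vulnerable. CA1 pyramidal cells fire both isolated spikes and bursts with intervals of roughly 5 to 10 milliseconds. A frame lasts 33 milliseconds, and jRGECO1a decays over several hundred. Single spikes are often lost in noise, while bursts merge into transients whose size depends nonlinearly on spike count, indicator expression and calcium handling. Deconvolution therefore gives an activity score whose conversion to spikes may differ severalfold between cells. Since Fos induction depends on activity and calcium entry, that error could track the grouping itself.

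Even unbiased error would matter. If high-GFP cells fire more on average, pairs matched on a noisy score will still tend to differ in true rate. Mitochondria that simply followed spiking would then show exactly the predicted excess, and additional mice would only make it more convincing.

Does the signal per spike also shift with Fos? Reasoning only makes that possible. It has been observed experimentally that Fos-induced CA1 cells give smaller transients for identical spikes. That rests on limited slice evidence, with no transferable correction factor, but it means rate-matched Fos-high cells probably fire more, which could mimic extra mitochondrial investment.

The aim should therefore proceed only with its own calibration. First, record juxtacellularly while imaging jRGECO1a at 30 Hz in neighbouring top- and bottom-quintile cells, starting with about ten of each across several mice. Next, compare integrated ΔF/F at each spike count, including bursts, and divide the Fos-high signal per spike by the Fos-low value. For illustration, a ratio of 0.8 would mean that equal signals conceal 25% more spikes. Then deconvolve those traces with the planned settings to find the fraction of spikes recovered in each group, using a range if it varies with burst size. Finally, rematch on corrected rates, and accept only an excess larger than the remaining scatter and calibration uncertainty could produce.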